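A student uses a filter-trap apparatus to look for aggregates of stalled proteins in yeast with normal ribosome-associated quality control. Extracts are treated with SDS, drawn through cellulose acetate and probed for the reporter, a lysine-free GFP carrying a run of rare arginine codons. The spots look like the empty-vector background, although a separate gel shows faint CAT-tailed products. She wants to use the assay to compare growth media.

Question 1. Do the blank spots show that stalled chains cannot aggregate in these cells?

No. Lysine removal lets chains escape Ltn1 and gain tails, but it also leaves GFP at low abundance, perhaps because it misfolds. A filter depends on the reporter accumulating and aggregating just as a western blot does.

Question 2. What should she express instead?

She needs a carrier that remains plentiful without lysines, such as HA-tagged Protein A ZZ. Every lysine becomes a yeast-preferred arginine codon, and the tag and junctions stay lysine-free. A hammerhead ribozyme and in-frame GFP follow with no stop codon, so ribosomes stall where the message is cut. She should retain this whole design, as nobody has established how much each element matters.

Question 3. What must she check before comparing media?

Stop-codon controls with and without lysines should give comparable bands. Extracts should be cleared gently, at about 1,000 g for five minutes. Because support for this reporter comes from qualitative blots, she should confirm a slow aggregate smear on a whole-gel western, then verify that deleting RQC2 removes both smear and filter signal.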